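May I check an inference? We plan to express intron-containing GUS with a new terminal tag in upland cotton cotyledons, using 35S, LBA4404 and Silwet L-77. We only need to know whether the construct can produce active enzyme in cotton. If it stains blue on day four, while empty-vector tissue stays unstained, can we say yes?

Bacterial GUS is the usual objection, but the intron excludes it.

Your delivery does disturb the tissue being assayed, and such disturbances can pass for normal biology. LBA4404 yields about ten times the signal of GV3101 and four times that of EHA105, but both it and Silwet raise wound-responsive transcription. People studying stress regulation therefore accept less signal from EHA105 with 0.01% Tween 20.

To mislead you, that response would have to affect your conclusion, as it can when the question is how active a promoter normally is. Your seedlings will probably mount it, and it might alter the depth of blue. But extra transcription cannot make a dead enzyme work, and your control covers background staining. So yes, the construct would be functional. Keep your strain and surfactant, stain as usual, and score the result.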